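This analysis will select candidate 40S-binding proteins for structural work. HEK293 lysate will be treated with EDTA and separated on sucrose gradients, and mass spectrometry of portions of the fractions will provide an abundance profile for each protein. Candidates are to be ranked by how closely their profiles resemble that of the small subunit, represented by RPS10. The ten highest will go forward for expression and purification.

Ranking against a ribosomal protein is customary, but assumes that it stays on its subunit. In EDTA-treated HeLa lysate, RPS10 runs near the top instead, and such a reference would favour light, unrelated proteins. Its behaviour in HEK293 is not established, so we will retain all fractions, measure intact 18S rRNA in each, and accept only reference proteins that follow it. Candidates in light fractions will remain unresolved, since true ribosomal proteins can move there. The ten selected will be those that best match the 18S profile.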